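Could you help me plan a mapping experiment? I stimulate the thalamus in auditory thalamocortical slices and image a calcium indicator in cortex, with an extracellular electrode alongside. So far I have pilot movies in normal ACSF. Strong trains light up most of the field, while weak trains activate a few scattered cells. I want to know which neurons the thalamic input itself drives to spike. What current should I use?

These movies combine spikes driven by thalamic synapses with spikes driven by recurrent cortical bursts, called UP states. Calcium signals are too slow to separate them. Because UP states often begin at lower currents than short-latency spiking, weak trains lose your direct targets too. Keep the input strong and suppress the network.

Image over the largest early layer 4 field response, and monitor layer 5 for the sustained multiunit firing that marks UP states. Raise the current until four pulses at 40 Hz evoke them on consecutive trials. Then wash in high-divalent ACSF (4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate). At that same current, confirm that UP states vanish while the early field potential stays unchanged.

Map in this solution, averaging at least nine burst-free trials and counting cells whose ΔF/F exceeds three baseline standard deviations over roughly 130 ms. Confirm recovery on washout, and patch some responders to test whether they are monosynaptic.

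High divalents can hide targets by raising spike threshold. Evidence for the threshold ordering is thin, so check it with an intensity series.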